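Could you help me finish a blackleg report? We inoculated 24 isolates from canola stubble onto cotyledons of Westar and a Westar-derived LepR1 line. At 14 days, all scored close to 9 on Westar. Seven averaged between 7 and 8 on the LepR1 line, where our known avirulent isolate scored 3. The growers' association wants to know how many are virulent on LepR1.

The customary cutoff of 6 would give you seven, but it confuses the gene's performance with that of its background. Westar-derived material can express LepR1 so weakly that avirulent isolates reach the susceptible range. Only some isolates do this, which is why your control's score settles nothing about the others.

1. Get verified seed of a homozygous Topas LepR1 line and of Topas itself.
2. Calibrate the line with several avirulent isolates, expecting roughly 2–5, and a virulent one, expecting above 8. Set your cutoff accordingly.
3. Retest all seven on both hosts, examining about 32 lesions on eight seedlings at days 10 and 14. Watch for mixed reactions or late collapse.
4. Repeat any test in which Topas fails to exceed about 8 by day 14.
5. Count an isolate as virulent if the LepR1 line approaches Topas, and avirulent if it clearly resists.

Meanwhile, tell the association that seven isolates are undetermined, without suggesting that LepR1 has broken down. Even the final cotyledon results will not establish field performance.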